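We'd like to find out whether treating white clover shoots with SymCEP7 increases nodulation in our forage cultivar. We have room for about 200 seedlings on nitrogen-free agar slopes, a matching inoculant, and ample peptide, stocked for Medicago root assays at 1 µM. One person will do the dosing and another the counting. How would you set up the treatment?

Start with the fact that you'll be entering the plant by a new door. Receptors respond to the amount that arrives, and that can be a tiny share of the applied dose by one route and a much larger share by another. Working concentrations therefore travel badly between routes.

In Medicago, the receptor acts in the shoot's vascular tissue, and little root-applied peptide gets past the endodermis. That is probably why roots need so much. If clover is similar, your root assay solution could overshoot on shoots, and you might reject a perfectly responsive cultivar.

On Medicago petioles, SymCEP7 increases nodule number at 10 pM to 10 nM, loses its effect at 100 nM, and reduces and delays nodulation at 1 µM. The inhibition is unexplained. White clover shoots also respond to 10 nM with more nodules, but you'll have to measure where, or whether, inhibition begins.

Your space will hold eight groups of 24: water and seven tenfold steps from 1 pM to 1 µM. Keep shoots off the agar, put 10 µl on the cotyledon petioles, and top up daily for five days. Begin when you inoculate. Medicago roots need a two-day head start, whereas its shoots respond at inoculation but apparently not a day later. Count early and at 14 days, compare each dose separately with water, and then repeat the experiment.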